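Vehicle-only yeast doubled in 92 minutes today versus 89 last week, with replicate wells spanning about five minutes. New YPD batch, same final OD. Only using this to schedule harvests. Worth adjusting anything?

No, keep your current schedule. A three-minute difference is within the spread of your replicate wells, and about 90 minutes is normal for budding yeast in YPD at 30°C. With the same final OD, the new batch looks fine.

Plan on 90 minutes and check the OD about one doubling before harvest. Even if the difference were real, it would only shift things by about 12 minutes over four doublings, or half an hour over an overnight ten.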